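Can a reaction get in its own way? A glucose sensor that oxidises sugar on nickel gives smaller signals with repeated use, possibly because the product, gluconate, clings to the metal. A mildly negative voltage between scans limits the decline, although the strong pulse already applied before each scan does not.

Similarly, a film grown on graphite from flowing reagents comes out thinner when the flow is very slow. The likely reason is that iodine made by the reaction stays long enough to destroy the film's reactive precursors. Each process appears to be throttled by an uncleared product.

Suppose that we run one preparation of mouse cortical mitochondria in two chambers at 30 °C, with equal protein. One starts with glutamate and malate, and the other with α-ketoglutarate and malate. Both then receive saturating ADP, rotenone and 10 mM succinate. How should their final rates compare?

Neither chamber is emptied between additions, so early products can hold back later reactions. Complex II corresponds to the nickel, and oxaloacetate probably to the gluconate. Rotenone, like the strong pulse, looks like a reset but is insufficient. The direction probably depends on a particular enzyme, aspartate aminotransferase, which clears oxaloacetate with glutamate and favours its formation with α-ketoglutarate.

Expect the α-ketoglutarate chamber to read roughly 40% lower, or worse. Such suppression can also erase a difference between animals. For complex II comparisons:

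1. Start with 10 mM glutamate and 2 mM malate, without α-ketoglutarate.
2. Add 2 mM ADP and 10 mM pyruvate.
3. Add about 1.5 µM rotenone, then 10 mM succinate, and record the plateau.
4. Never rescale α-ketoglutarate runs by a fixed factor, since suppression can differ between groups.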